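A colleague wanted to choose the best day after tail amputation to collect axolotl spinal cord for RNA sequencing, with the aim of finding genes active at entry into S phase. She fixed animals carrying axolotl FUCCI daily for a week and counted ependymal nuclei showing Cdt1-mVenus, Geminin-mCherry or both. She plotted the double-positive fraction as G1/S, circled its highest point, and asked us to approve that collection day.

These counts arise from two probes whose signals overlap twice per cycle. They overlap at G1/S, and again from late G2 through mitosis, because mVenus returns before division. Her circled day could therefore be rich in cells about to divide, which would put mitotic genes on her list.

Before sequencing, she should repeat the series with EdU labeling that ends at fixation. It should outlast G2 plus M, roughly 9 hours here, without letting labeled daughters reach G1/S. A brief pulse would miss both groups.

After setting aside mitoses by their condensed chromatin, she should score unlabeled double-positive nuclei as G1/S and labeled ones as G2/M. Each day's G1/S fraction is the double-positive fraction times its unlabeled share. She should collect at the corrected peak, confirming that it accompanies falling G0/G1 and precedes rising S/G2.

Her choice may survive, since a synchronized wave can be almost entirely G1/S. Reports of the second overlap differ between labs, so she should also check whether her mitoses carry both colors and EdU.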